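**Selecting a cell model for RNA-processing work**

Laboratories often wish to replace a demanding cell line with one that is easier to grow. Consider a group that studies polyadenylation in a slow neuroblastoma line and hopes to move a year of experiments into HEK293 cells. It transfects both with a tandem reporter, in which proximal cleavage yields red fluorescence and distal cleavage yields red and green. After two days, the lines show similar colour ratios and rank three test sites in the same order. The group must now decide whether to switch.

This decision should rest on a reporter integrated into the genome. Lines that process their own genes differently can give similar readings from a transient plasmid, even when both rank sites correctly. Integration with piggyBac can bring the hidden difference into view. Chromatin, elongation rate and copy number are possible explanations, but none is established, so reducing the plasmid dose is not a proven substitute.

Begin with a weak proximal site followed closely by a strong distal one. Even a weak site may leave only around a tenth of transcripts long, and extra spacing reduces the green signal further. Clone this cassette behind a doxycycline-inducible promoter between piggyBac repeats, and supply rtTA and a selectable marker. Prepare a second construct without the proximal site.

Introduce each construct together with transposase, raising three separate polyclonal pools in each line so that no single insertion site dominates. Grow them under selection for roughly two weeks. This wait matters because leftover plasmid would still contribute signal. Clearance is complete when a parallel culture, given neither transposase nor selection, fails to fluoresce on induction.

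Induce both lines on the same day and measure them by flow cytometry after about 48 hours, having confirmed a stable ratio in a pilot spanning 24–72 hours. For each pool, take the median log2(RFP/GFP) of RFP-positive cells. Subtract the same line's control value to allow for translation differences, and compare the lines with pools as replicates. Larger values indicate greater proximal usage.

Because this practice rests on few lines and reporters, verify the outcome by 3′-end sequencing or RT-qPCR of several endogenous genes. Cover intronic sites, where a difference may be plainer. If the integrated reporter and endogenous genes both show close agreement between the lines, the switch is reasonable on this criterion. If they separate the lines, HEK293 cells are a poor stand-in.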